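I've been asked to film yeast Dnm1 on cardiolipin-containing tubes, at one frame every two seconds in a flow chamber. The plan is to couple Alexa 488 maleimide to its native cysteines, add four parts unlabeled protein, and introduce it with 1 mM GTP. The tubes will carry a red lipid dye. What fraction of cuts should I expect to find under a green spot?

My first guess would be nearly all, but that assumes the molecules I can see behave like the ones I can't. Whenever a modified protein is diluted into a normal one, the majority can keep the reaction going however badly the modification hurts. Healthy overall activity then says little about the tracer.

Here, plain Dnm1 could sever the tubes while the dyed fraction stays in solution or joins scaffolds poorly. I'd count too few green cuts, and might decide that fission needs only tiny or fleeting assemblies.

There is reason to suspect this. In the human counterpart, Drp1, about one Alexa 488 per monomer can essentially abolish lipid-stimulated GTPase activity, and binding can go too. Labs' experiences differ, and yeast may differ again, so I can't predict a fraction until I've tested the probe undiluted.

I'll borrow the Drp1 conditions: 1 µM protein and 1 mM GTP, with and without 100 µM lipid as 25% cardiolipin liposomes, reading phosphate by malachite green. If wild type speeds up with lipid and the probe doesn't, the probe is out. I'll also leave it alone on tubes for ten minutes, wash, and look for retained signal. My fallbacks are BODIPY-FL iodoacetamide, watched for aggregation, and mEGFP fusions. A C-terminal fusion mixed 1:1 can work for Drp1, but its Dnm1 equivalent must pass both tests before I film.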